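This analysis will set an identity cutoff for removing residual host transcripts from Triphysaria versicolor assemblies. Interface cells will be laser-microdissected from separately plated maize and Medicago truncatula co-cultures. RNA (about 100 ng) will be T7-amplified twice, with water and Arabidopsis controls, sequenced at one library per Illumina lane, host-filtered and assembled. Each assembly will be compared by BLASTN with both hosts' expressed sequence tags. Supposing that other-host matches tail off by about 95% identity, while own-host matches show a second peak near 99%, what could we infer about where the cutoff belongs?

The cutoff would belong at about 95% identity, with contigs matching their own host at or above that level removed as host-derived.

Matches to the host that the parasite never touched show how similar genuine Triphysaria transcripts can be to another plant's through conservation alone. The peak near 99%, seen only against the own host, is what residual host transcripts should produce, allowing for sequencing errors and allelic differences.

Cross-contamination between the samples could in principle spoil that baseline, but stray host RNA would match its source at about 99% and create a similar peak in the other-host comparison. A distribution that tails off by 95% shows that no meaningful amount has entered the assemblies, as expected with separate plates and lanes.

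A 95% threshold thus lies at the upper edge of the conserved parasite matches and below the bulk of the host peak. Setting it much lower would discard real parasite genes, while moving it towards 99% would retain host contigs. We will apply it to both assemblies.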